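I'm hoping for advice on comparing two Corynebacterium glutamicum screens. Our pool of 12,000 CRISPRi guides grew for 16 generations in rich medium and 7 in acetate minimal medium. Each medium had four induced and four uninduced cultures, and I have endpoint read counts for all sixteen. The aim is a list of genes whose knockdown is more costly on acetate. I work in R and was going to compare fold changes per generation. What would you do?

First find out whether depletion is proportional to generations. A guide that levels off at a log2 fold change of −5 in both media would score −0.71 per generation on acetate and −0.31 in rich medium, making a false hit that every replicate supports. Delayed knockdown biases the other way.

Plot rich-medium against acetate log2 fold changes for all guides and add a smooth curve. If it is straight with slope 16/7, your plan is fine. Otherwise, do the following.

1. Convert to counts per million. Within each medium, average the uninduced cultures to get each guide's baseline, b, and discard poorly covered guides.
2. For each induced abundance x, estimate strain doublings as n = m + log2((x + 0.5)/b), with m equal to 16 or 7.
3. Put all eight induced samples in one matrix, N, with guides as rows. Run limma's `normalizeBetweenArrays(N, method="cyclicloess")` to get n*. Both media must go in together, because this step removes the trend between them.
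4. Calculate b × 2^(n* − m), rescale each sample to its original read total, and round. Uninduced counts stay untouched.
5. Redraw the plot, then fit `~ medium * exposure` in DESeq2. If the slope is now near one, make exposure an induced/uninduced indicator, or you will correct twice. If it is near 16/7, use generations of induction (zero for uninduced), centered and scaled.
6. Test the interaction, for example with `lfcThreshold=1` and adjusted P below 0.05. The threshold's units follow your exposure coding.

Interactions should now center on zero at every depletion level, with few ribosomal hits. Guides at the count floor in both media remain uninterpretable.

The correction has not been benchmarked. It assumes most similarly depleted guides behave alike in both media, so it can hide a real global difference. Scores are relative, so measure growth rates of key mutants individually, and match generations next time if you can.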